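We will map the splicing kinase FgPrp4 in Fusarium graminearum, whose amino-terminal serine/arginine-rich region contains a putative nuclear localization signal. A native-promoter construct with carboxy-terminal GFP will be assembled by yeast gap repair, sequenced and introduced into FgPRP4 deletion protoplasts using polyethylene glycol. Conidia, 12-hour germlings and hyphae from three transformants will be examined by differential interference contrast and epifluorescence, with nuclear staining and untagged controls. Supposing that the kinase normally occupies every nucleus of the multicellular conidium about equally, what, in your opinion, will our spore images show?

Let's imagine that our images turn out to be misleading even though the sequence is correct, the untagged spores are dark and the nuclear stain works. None of those checks tells us whether the fusion behaves like the native kinase.

GFP could disturb folding or a binding surface, or be clipped off. To change our answer, though, it would have to block nuclear import or make the protein accumulate in only some cells. The putative localization signal is at the amino terminus, at the other end of the sequence from our tag, and even a catalytically impaired fusion would probably still enter nuclei. Clipped GFP would give a diffuse glow through both cytoplasm and nuclei. We also have a useful functional test in the deletion background, because a working fusion should restore growth and conidiation.

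Could that rescue fool us? A sick splicing mutant can acquire suppressors, which might restore growth despite a defective fusion. But full rescue in three independent transformants would make that unlikely, and a suppressor would not readily create a false nuclear pattern.

We might also worry that transformed protoplasts contain a mixture of nuclei, giving patchy spores. However, the nuclei of a macroconidium descend from a single nucleus supplied by the phialide, so its compartments should share one genotype. Mixed colonies or different integration sites would give differences between spores or transformants, rather than within a spore.

So we expect normal multicellular conidia with one green nucleus in each compartment, coinciding with the nuclear stain and of roughly equal brightness along the spore, allowing for focal depth. The cytoplasm should be faint, and untagged controls should show no comparable nuclear signal. Overall brightness may be modest with the native promoter and may differ among transformants, but the pattern should be the same in all three.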